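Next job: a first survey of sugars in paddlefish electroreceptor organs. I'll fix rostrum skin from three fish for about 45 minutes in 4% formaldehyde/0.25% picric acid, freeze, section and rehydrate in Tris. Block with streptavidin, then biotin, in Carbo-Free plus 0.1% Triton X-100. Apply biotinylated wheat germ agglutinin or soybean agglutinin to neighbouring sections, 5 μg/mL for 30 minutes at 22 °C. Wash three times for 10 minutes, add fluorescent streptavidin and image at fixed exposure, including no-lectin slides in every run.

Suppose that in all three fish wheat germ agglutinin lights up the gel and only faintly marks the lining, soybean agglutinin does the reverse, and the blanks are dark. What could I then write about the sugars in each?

Wheat germ agglutinin binds N-acetylglucosamine and also sialic acid. Soybean agglutinin prefers terminal N-acetylgalactosamine and binds galactose more weakly. Dark blanks exclude autofluorescence, endogenous biotin and stray streptavidin as sources of the signal.

The blanks cannot show whether the lectins themselves simply stick. However, a generally sticky gel or lining should hold both, and a generally sticky lectin should coat both structures. Here two lectins with the same label, concentration and washes give opposite patterns on neighbouring sections in three fish. At only 5 μg/mL, after blocking and long washes, sugar recognition is much the likeliest explanation. Competition with free sugars would confirm it formally, but the reciprocal pattern is enough for a first survey.

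I'll compare gel with lining within each lectin, since the two differ in affinity and biotin content. Faint staining means few accessible binding sites, and does not show that a sugar is absent.

I could write: "The gel and lining of the electroreceptor organs showed distinct lectin-binding profiles in all three fish. The gel bound wheat germ agglutinin strongly, consistent with glycoconjugates rich in N-acetylglucosamine and/or sialic acid, with little accessible terminal N-acetylgalactosamine or galactose. The lining bound soybean agglutinin strongly, consistent with abundant terminal N-acetylgalactosamine and/or galactose, and less accessible N-acetylglucosamine or sialic acid than the gel."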